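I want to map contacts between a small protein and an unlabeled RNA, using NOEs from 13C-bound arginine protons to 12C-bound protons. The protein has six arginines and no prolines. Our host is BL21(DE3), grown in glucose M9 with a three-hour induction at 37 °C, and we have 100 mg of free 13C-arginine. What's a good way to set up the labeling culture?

Best answer: People tend to ask about arginine being converted to proline, but your protein has no proline to receive it.

Pay attention instead to the competition between an outside supply and the host's own production. Feedback makes it seem enough to provide what growth requires. Yet a cell may spend a nutrient in several ways, and once the supplement falls short, its own unlabeled version goes into the product.

In your experiment, every arginine made from glucose is nearly invisible to the 13C selection. A budgeted dose of 30–50 mg/L could weaken already faint NOEs until real RNA contacts disappear. Unlabeled arginines would also pass the 12C filter, adding cross-peaks to sort out.

As an empirical matter, labeling can rise sigmoidally, from low values at 40 mg/L and below to over 85% at 80–120 mg/L. Glucose and ammonium don't prevent this, and the suggested explanation, diversion to other pathways, is unproven. For margin, use 120 mg/L: 90 mg in 750 mL, added at OD600 0.6, half an hour before induction. Don't stretch it over two liters. This behavior isn't found consistently across labs, so test the remaining 10 mg first in an 80 mL culture. Its protein's mass shift should be at least 85% of that calculated for six labeled arginines.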